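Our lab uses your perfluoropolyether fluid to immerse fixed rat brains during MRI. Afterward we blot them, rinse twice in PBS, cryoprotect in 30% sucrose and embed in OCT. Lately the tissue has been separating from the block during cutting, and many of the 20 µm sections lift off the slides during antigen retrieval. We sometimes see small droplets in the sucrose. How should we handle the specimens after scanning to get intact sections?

The likeliest cause is residual perfluoropolyether, which would also explain the droplets. It doesn't mix with water, so PBS rinses leave a film that keeps OCT from bonding and can weaken adhesion to slides. It has to be removed mechanically, as ethanol and xylene won't dissolve it.

1. Drain each brain for a few minutes, turning it and wicking the fissures, ventral surface and ventricular openings with lint-free tissue. Keep it moist.
2. Wash in 40 to 50 mL of PBS on a rocker, four times for 15 minutes and then overnight at 4 °C. The fluid sinks, so lift the brain into a clean tube each time instead of pouring off the buffer.
3. Cryoprotect in 15% and then 30% sucrose until the brain sinks in each. If droplets appear, wash again and use fresh sucrose.
4. Blot off the sucrose, since that film also causes separation. Coat the brain in OCT for 20 to 30 minutes, transfer it to fresh OCT and freeze in dry ice-cooled isopentane.
5. Equilibrate the block for 30 minutes at about −20 °C and cut onto fresh, positively charged slides. Dry them overnight at room temperature or for one to two hours at 37 °C.
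6. Try retrieval in pH 6 citrate at 80 °C for 30 minutes if your antibodies allow, and let the slides cool in the buffer. Boiling and high pH both encourage lifting.

Run one scanned brain beside an unscanned one first. If only the scanned brain fails, fluid is probably trapped in the ventricles, so cut it into 3 to 5 mm slabs before washing. If both fail, look at the slide lot, drying and retrieval.

Existing blocks can be thawed in 30% sucrose, washed in several changes of it and re-embedded, at some cost to morphology. If sections still lift, cut at 40 µm and do the retrieval and staining free-floating, mounting them at the end.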